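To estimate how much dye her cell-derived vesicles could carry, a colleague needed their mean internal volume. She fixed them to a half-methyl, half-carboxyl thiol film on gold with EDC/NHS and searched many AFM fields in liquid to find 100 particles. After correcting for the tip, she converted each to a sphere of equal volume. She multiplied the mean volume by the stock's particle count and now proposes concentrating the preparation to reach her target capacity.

The capacity estimate should wait. That film may burst vesicles or retain mostly small ones, and her long search is a warning. Diameters can fall by about half, which would understate volume roughly eightfold despite her conversion. She should remeasure on mica coated with 0.01% poly-L-lysine followed by 0.2% glutaraldehyde, allowing 30 minutes and a PBS rinse for each. It tends to capture more vesicles and preserve their height better. Because that advantage is not widely established, she should confirm the sizes by electron microscopy, then recalculate capacity from the better-matching surface.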